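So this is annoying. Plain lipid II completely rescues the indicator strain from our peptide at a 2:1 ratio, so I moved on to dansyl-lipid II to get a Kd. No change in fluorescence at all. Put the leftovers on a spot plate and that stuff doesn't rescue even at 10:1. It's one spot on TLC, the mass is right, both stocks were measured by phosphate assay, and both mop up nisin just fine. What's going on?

Most likely the dansyl blocks your peptide's binding site. It usually sits on the stem lysine, adding bulk and removing a positive charge. Nisin binds the pyrophosphate, so it wouldn't mind. The failed rescue points to lost binding rather than a silent dye.

1. Check that both stocks share the same parent stem, since a lysine versus DAP difference could also explain this.
2. Repeat the rescue with lysine-acetylated lipid II. Failure implicates the free amine, while rescue implicates dansyl's bulk.
3. Get your Kd with unlabelled lipid II by ITC, starting around 100 µM lipid II (2 mol% in DOPC vesicles) into 10 µM peptide, with a DOPC blank. Use SPR if material is tight.

Keep the dansyl result, as it suggests your peptide recognises the stem. If you later need fluorescent lipid II for imaging, put the dye at the far end of the isoprenyl tail and check that this version still rescues.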